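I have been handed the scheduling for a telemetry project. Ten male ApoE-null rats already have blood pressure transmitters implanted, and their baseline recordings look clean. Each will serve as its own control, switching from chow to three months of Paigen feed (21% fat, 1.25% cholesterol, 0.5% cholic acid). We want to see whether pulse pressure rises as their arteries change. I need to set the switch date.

If I switch them all, I could lose all ten inside a fortnight. Normal rats live on this feed for months, but nulls can die without warning, apparently with fluid-filled lungs.

The implanted animals will stay on chow while a few unimplanted nulls try a gentler formula for four weeks or more. I will watch breathing morning and evening and euthanize any that struggle. Reports differ between labs and the evidence is thin, so I need that check in our colony. Only if they stay well will I set a date.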